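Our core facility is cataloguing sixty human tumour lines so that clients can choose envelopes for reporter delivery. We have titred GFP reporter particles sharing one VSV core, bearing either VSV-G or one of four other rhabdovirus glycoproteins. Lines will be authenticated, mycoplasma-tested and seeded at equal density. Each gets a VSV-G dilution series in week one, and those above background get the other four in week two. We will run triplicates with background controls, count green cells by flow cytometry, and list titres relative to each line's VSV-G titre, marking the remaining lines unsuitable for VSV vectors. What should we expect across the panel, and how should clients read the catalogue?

Most of your lines will probably take up VSV-G particles, with titres varying widely and a minority near background. The difficulty lies in what you would say about that minority. A green cell requires the particle to survive in the medium, attach, fuse and then express its genome. A block at the last step, such as strong interferon-driven restriction, should affect all five envelopes because they share a core. Earlier losses can be specific to VSV-G, for instance if a line has few accessible LDL receptor family proteins or releases material that interferes with binding. Another rhabdovirus glycoprotein could bypass those obstacles.

Your first week cannot distinguish these cases, so it risks discarding the very lines for which clients most need an alternative envelope. I cannot predict how many there will be, but the label of unsuitable would rest on four tests you never ran. The ratios have a related weakness, since a poor VSV-G titre can make a mediocre envelope look outstanding.

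Misidentification, mycoplasma and seeding differences are already covered, and flow cytometry with background controls should handle autofluorescence. One other route to green cells deserves attention, though. If your stocks were made by infecting producer cells with VSV-G-coated seed virus, leftover seed could pass into the other four preparations and make weak envelopes appear to share VSV-G's tropism. Uninfected wells would not reveal that.

I would test all five envelopes on all sixty lines, running each line's set together and including a parallel preparation made without glycoprotein as the background, if that is not already your control. List the absolute titres with their detection limits, giving ratios only where VSV-G is reliably measurable. Clients should choose by absolute titre in their line, and read five negative results as no detectable delivery with these stocks under these conditions.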